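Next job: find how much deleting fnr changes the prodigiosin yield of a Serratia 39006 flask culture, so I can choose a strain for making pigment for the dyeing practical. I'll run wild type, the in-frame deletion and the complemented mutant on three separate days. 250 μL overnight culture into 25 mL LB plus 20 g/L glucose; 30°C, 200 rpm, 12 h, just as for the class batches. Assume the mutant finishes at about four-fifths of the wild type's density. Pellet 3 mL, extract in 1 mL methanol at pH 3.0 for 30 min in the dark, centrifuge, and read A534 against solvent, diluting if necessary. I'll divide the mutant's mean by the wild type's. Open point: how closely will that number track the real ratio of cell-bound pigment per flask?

Each pellet comes from 3 mL of a 25 mL culture, so it holds the same fraction of the flask's cell-bound pigment for every strain. Acidified methanol extracts prodigiosin well and keeps it in the red, protonated form that absorbs near 534 nm. With debris spun out and readings in the linear range, dilution-corrected absorbance is proportional to the pigment in that pellet. The volumes and extinction coefficient cancel in the ratio.

Does it matter that the mutant reaches only four-fifths of the wild type's density? It would if I were asking how much each cell makes, but I am choosing the flask that gives the most dye, and growth is part of that yield. A mutant making twice as much per unit of biomass would give 1.6 times as much per flask, and 1.6 is the number I need. Dividing by density would overstate its practical advantage by 25%.

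The growth conditions match the class batches, so the comparison carries over directly. The three separate days will show how reproducible it is, and the complemented strain will show whether a difference is due to fnr.

The ratio of mean A534 values should therefore track the real ratio of cell-bound pigment per flask closely, within ordinary pipetting and day-to-day scatter. I will use it without a density correction and choose the strain that gives consistently more.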